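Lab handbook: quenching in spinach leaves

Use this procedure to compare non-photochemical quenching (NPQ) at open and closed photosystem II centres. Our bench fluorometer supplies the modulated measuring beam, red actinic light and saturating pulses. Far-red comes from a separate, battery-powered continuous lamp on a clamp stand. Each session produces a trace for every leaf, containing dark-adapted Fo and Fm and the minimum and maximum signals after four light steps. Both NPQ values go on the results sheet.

Fo and Fo′ lie close together, so comparing them requires the same measuring-light intensity for both. In some fluorometers, activating the built-in far-red raises that intensity, inflating Fo′ and hiding NPQ unless the readings are corrected against an inert standard. Our lamp shares no power supply or circuitry with the fluorometer, so that cause is absent. Use Fo′ without a far-red correction.

1. Dark-adapt the leaf and record Fo and Fm. Leave its position and the measuring settings unchanged afterwards, because every calculation refers to these values.

2. Apply the first red-light step. Red light induces quenching without the chloroplast movements that would also lower the signal.

3. Turn off the red light, switch on the lamp for about ten seconds and read Fo′. This reopens the centres. Always measure Fo′, since calculating it from Fm′ assumes that the two states are quenched equally.

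4. Read F′ immediately before a saturating pulse and Fm′ during it, so that both reflect the same moment of recovery. Repeat for the remaining light steps.

5. Subtract one constant photosystem I signal from all readings, because leaving it in lowers the NPQ estimate. Use a measured value for our detection band, or try a range around 30% of Fo.

6. Calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1. The multiplier Fm/Fo puts them on the same scale. Without it, a healthy leaf's open value is at least five times too low.

7. Regress Fm/F′ − 1 on NPQclosed using reopened readings only, because NPQ can relax during reopening and these closely timed pairs provide a check. Expect a slope near NPQopen/NPQclosed and an intercept near Fm/Fo − 1. Fit each leaf alone, as photoinhibition and state transitions can move the intercept.

8. Enter both NPQ values with the photosystem I value used, so that others can repeat the calculation.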